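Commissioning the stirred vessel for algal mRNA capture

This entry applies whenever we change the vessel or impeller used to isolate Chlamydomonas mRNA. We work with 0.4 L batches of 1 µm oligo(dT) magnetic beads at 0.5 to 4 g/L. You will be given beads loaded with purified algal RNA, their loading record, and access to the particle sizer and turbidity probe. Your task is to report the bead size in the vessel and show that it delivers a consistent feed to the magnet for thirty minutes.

The natural first attempt is a water run with the stirrer turned up high. Do not use that as your baseline. In deionized water, loaded beads can build up into 3–6 µm agglomerates in about five minutes despite vigorous mixing. They remain at roughly 1.1 µm in high-salt SDS buffer, although screening arguments would predict more clumping there.

1. Fill the vessel with loaded beads in our binding buffer of Tris, 0.5 M LiCl and 1% SDS. The liquid largely decides the result, probably because SDS counters linking through RNA. Carboxyl practice beads are unsuitable because they stay single even in water.
2. Calibrate the sonication probe in water, since a dial setting does not state delivered power. Use P/V = ρ·cp·ΔT/Δt, with density ρ = 1,000 kg/m³, specific heat capacity cp = 4,180 J/(kg·K), and the warming rate in K/s, to obtain W/m³.
3. Sonicate each batch for one minute at about 50 kW/m³. This clears clusters left by handling or storage, which form even in refrigerated buffer.
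4. Run 4 g/L first, because any growth will show soonest there.
5. Log the volume median at time zero and every five minutes while stirring, and examine samples by microscope. One early reading cannot demonstrate stability.
6. Continue sizing while feeding the magnet. Agglomeration reduces turbidity and makes capture easier, so it can pass for good performance. If size rises, repeat the sonication or use the measured distribution in your calculations.
7. Assay binding capacity and inspect the eluted RNA. This dose is expected to preserve capacity, but its effect on bound RNA has not been determined.
8. Repeat with algal lysate and the wash and elution buffers. Our guide values have a narrow basis in one bead type with purified RNA, and dilute buffers may resemble water. If you need the cause of any clumping, add controls without RNA and without detergent.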